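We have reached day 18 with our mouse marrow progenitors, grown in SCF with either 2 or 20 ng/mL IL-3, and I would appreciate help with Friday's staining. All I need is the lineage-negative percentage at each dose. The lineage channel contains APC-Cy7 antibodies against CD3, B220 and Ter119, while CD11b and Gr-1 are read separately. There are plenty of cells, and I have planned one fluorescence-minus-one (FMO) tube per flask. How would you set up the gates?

Fluorescence in a lineage channel is the sum of autofluorescence, spillover, specific staining and nonspecific antibody binding. Your FMO captures only the first two. By day 18, IL-3 cultures can contain many mast cells, which hold antibody nonspecifically and spread dimly past an FMO gate. You would underestimate the lineage-negative fraction, perhaps by different amounts in your two flasks.

On Friday, add an isotype tube for each flask. Keep the rest of the panel intact and replace the lineage antibodies with controls matching their isotypes, fluorochromes and concentrations. Include FcεRIα in a spare channel throughout.

Before staining, treat the full stain, FMO and isotype tubes alike with Fc block and heparin. Find the dose beforehand, taking the smallest that moves isotype background close to the FMO and leaves fresh marrow positives bright.

Gate each flask above its own isotype smear, trying the 99.5th percentile, and report negative cells split by FcεRIα. These settings are not validated, so keep one isotype tube free of heparin. Its smear should be stronger and largely FcεRIα-positive. If it isn't, examine viability, antibody amounts and compensation.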